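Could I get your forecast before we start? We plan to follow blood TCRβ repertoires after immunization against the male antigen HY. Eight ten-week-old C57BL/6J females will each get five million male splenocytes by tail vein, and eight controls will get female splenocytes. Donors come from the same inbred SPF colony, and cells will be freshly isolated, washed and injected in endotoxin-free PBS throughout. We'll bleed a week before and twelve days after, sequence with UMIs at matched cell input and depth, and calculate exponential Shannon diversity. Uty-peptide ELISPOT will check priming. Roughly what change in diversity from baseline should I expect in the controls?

The first thing that could move your controls is an immune response to the injection. Female cells from the same inbred colony carry no HY and essentially no other foreign antigen. Fresh, washed cells in endotoxin-free PBS also bring no culture serum proteins and little innate stimulus, so I see nothing likely to expand particular clones enough to dominate the blood at day twelve.

The donor cells do bring their own receptors. Five million splenocytes contain roughly one and a half million T cells, only some of which will settle among the recipient's tens of millions. They should make up a few percent of circulating T cells at most, and a full lymphoid compartment gives them little drive to proliferate. Exponential Shannon diversity weights clones by frequency, and in a blood sample of fixed size, a rare donor clone mostly takes the place of an equally rare host clone.

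That fixed size matters for another reason. Young SPF mice have far more clonotypes than you will sample, so most sequences will come from single cells, and your estimate will sit fairly near a ceiling set by the number of cells and molecules recovered. Unequal recovery could therefore masquerade as biology, but you are matching input and depth, with UMIs correcting amplification bias. Activated cells can contribute extra transcripts, although the controls have no reason to gain many. The ceiling actually makes small changes among rare clones even less visible.

Finally, nineteen days separate the bleeds. That is ample for recovery from an ordinary small blood draw, and too short for thymic involution or age-related clonal expansions to reshape the repertoire at this age.

I would expect essentially no change in the controls, with a mean ratio to baseline close to one. Individual mice might wander by ten percent or so in either direction. I am confident about the absence of a meaningful shift, less so about the exact scatter, and I would start as planned.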